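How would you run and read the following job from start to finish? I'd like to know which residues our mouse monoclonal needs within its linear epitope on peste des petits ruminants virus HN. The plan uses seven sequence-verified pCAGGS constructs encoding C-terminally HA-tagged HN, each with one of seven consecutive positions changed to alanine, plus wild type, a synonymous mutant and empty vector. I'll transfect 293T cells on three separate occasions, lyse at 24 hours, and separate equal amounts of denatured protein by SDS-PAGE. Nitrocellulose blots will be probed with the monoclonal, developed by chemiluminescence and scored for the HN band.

A linear epitope survives SDS treatment, so a denaturing blot suits this question. Transfect all ten plasmids in parallel, lyse at 24 hours, boil in reducing sample buffer, and load equal protein. Confirm transfer with Ponceau S, block, probe with the monoclonal and an anti-mouse HRP secondary, and take unsaturated exposures. Expect HN at roughly 70 kDa in the wild-type and synonymous lanes, and no such band with empty vector.

Could a missing band simply mean that a mutant was not made? A single alanine in a sequence-verified construct seldom eliminates the protein, misfolded HN still reads on a denaturing blot, and three transfections guard against a failed well. Your HA tag also lets you confirm expression by probing the same lysates with anti-HA.

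Then compare each mutant with wild type across the repeats. An unchanged band means that position tolerates alanine, and a consistently weaker band with normal HA signal means it contributes to binding. The residues your antibody needs are those whose replacement reproducibly abolishes the band while HA signal remains.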